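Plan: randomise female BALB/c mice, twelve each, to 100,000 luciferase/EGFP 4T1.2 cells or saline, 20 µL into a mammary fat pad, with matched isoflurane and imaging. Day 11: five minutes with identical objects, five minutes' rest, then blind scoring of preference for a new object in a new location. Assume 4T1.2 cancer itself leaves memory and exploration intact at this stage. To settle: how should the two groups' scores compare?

With the cancer itself assumed harmless to memory, any difference would have to come from something accompanying it. The reporters are the main candidate, because EGFP and luciferase are foreign proteins that can provoke T cells in BALB/c mice by day 11. To lower the score, that response would need to cause enough systemic inflammation to disturb five-minute recognition. A response to antigens in one small tumour is more likely to restrain growth or reduce the luminescence, and should add little to the inflammation that 4T1.2 already causes.

Isoflurane and imaging can leave mice temporarily sluggish, but both groups receive them, provided matched imaging includes luciferin. Only the tumour cells oxidise that luciferin, and the light and products are far too slight to plausibly affect behaviour. Any day 11 imaging is best done after testing, so that sedation does not depress both groups.

The two groups should therefore score about the same, with both preferring the new, relocated object. A rough expectation is 60–70% of object exploration time, against 50% for no preference, with similar total exploration and only sampling differences between the means.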